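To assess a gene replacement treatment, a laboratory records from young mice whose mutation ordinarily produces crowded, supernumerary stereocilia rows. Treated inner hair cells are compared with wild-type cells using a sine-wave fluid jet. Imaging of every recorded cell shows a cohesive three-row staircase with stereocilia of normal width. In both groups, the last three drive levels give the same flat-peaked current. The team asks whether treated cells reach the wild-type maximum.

**1. Which observation decides how these cells should be stimulated?**

The imaging decides it. Bundles with crowded extra rows can resist deflection and then split under stronger flow, leaving current unmeasured. Untreated mutants would therefore call for paired bursts at a safe amplitude with an excitatory offset between them. Every cell in this comparison has a normal staircase and saturates intact, so the existing sine-wave recordings will serve.

**2. What should the team calculate?**

They should obtain each cell's mean peak-to-peak current from its saturated sweeps, after the routine check for rundown. They can then average cells within each mouse and calculate 100 × (treated mean / wild-type mean), with a confidence interval. Age, cochlear region and holding voltage should match.

**3. How should they read a result close to 100%?**

Provided that the interval is narrow enough to exclude a meaningful shortfall, the treated cells have approximately the wild-type maximum current. Nothing about these bundles suggests that a larger current lies hidden behind the plateau.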